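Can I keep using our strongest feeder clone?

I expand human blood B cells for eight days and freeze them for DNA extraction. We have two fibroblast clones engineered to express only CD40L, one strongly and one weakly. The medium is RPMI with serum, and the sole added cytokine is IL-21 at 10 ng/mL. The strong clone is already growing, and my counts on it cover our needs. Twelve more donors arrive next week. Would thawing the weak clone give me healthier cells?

Stay with the strong clone. High CD40L becomes a survival concern when IL-4 accompanies IL-21, whether you pipette it in or the feeders secrete it. IL-4 can then reduce viability and yield, and stronger expression deepens the loss.

Your only cytokine is IL-21, and your fibroblasts were given nothing but CD40L, so that interaction does not apply. Under these conditions, expression level should make little difference to viability, and strong feeders can support excellent expansion. Seed the twelve donors at your usual density, take your normal live counts on day eight, and freeze as planned.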